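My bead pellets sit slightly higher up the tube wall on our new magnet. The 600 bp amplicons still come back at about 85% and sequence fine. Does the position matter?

No, with 85% recovery and good sequencing, there is nothing to fix. The pellet forms where the field is strongest, and racks simply hold their magnets at different heights. Keep your current bead ratio and protocol.

The height only affects a few handling details:

- The ethanol wash should cover the whole pellet. The usual 200 µl in a PCR tube normally does.
- The elution buffer needs to reach all the beads. Take the tube off the magnet, run the buffer over the pellet and mix until the wall is clean.
- Very small elutions, around 10 to 15 µl, may sit below the magnet and clear slowly. If that happens, raise the tube slightly so the liquid is beside the magnet, or add a little more buffer.

A higher pellet can even help, since it leaves room to remove the last drop of ethanol from the bottom with a fine tip.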